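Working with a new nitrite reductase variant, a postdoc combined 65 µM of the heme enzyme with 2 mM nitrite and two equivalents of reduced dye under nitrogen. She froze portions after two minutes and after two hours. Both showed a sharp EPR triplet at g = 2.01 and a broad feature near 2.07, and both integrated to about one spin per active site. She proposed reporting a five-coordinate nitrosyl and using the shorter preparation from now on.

A triplet like this arises when the unpaired electron of a ferrous nitrosyl couples to the nitrogen of NO, with no nitrogen ligand on the opposite side to split it further. Together with the broad feature, it supports her five-coordinate assignment.

Variants prepared with so little reductant sometimes fall well short of full occupancy. That happens when the nitrosyl builds slowly and NO escapes while the electrons run out, and it calls for excess NO donor and a long wait. Her early sample, however, already holds one spin per site, and the late one holds the same. Formation is therefore fast and the product is stable, leaving no empty sites for a donor to fill.

She should keep the short procedure of mixing anaerobically, waiting two minutes and freezing. For each batch, she should compare the double integral with Cu-EDTA near 100 K at nonsaturating power, as usual. Her report should include a simulation that allows for any six-coordinate component, and should note that trapping this species does not establish it as a catalytic intermediate.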